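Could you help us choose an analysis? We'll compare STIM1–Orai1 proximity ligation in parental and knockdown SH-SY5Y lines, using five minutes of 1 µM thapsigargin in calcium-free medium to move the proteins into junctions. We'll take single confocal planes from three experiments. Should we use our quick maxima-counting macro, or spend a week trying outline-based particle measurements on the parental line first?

What matters is that you'll be enumerating things just after driving them together. Once neighbours become inseparable, adding more makes each object bigger without making another. Microbiologists face this with stressed dental biofilms, where clumps that resist sonication are expected to yield one colony each, however many live cells they hold.

A ligation spot may similarly hold several products, though that is untested. Your macro would discard their size, so the parental response could vanish, along with any difference between lines. Store depletion can enlarge these spots at a constant count. It raises counts in other hands, and you need to learn which applies to you.

Take the week. Run Fiji's Analyze Particles on stimulated and unstimulated parental cells, with one threshold chosen from single-antibody controls that still retains resting spots. Leave watershed off and allow large objects. Compare count, mean area and integrated intensity, and lock in the most reproducible measure before comparing each line's response.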